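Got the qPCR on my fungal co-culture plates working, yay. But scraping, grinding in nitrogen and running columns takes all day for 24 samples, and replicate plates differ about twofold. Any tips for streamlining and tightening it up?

I'd switch to bead beating a weighed portion of each plate's mixed harvest, which removes the slowest step and probably some of the scatter. I'm assuming you're measuring DNA for fungal biomass.

Grow the cultures on sterile cellophane over the agar so the mycelium peels off cleanly, checking once that the interaction looks the same. Weigh and briefly homogenise the harvest, then put 20 to 50 mg into screw-cap tubes with lysis buffer, a couple of 3 mm steel beads and some 0.5 mm zirconia beads. Beat for two rounds of 30 to 45 seconds at about 6 m/s, cooling between rounds, or a few minutes at 30 Hz in a mixer mill. You can freeze the harvested tubes and extract in batches. With your existing columns, 24 extractions should take about two hours.

For larger numbers, use magnetic beads or a 96-well kit. The cheap alternative is heating beaten material in 5% Chelex at 95 °C for ten minutes and using a tenfold dilution of the supernatant, though pigmented cultures may still need columns. Compare any new method with your current one on six split samples.

Twofold is only one cycle, which is fairly normal between plates. Sampling position is the likeliest contributor, because the species ratio changes sharply across the contact zone. For a local measure, pool three to five cork-borer discs from fixed positions. If you're measuring how heavily one fungus colonises the other, take everything within the host colony's outline, including the layer against the agar. Invaders such as Trichoderma can grow unevenly or underneath, so discs and shallow scrapes can miss them. Scale up to copies per colony, allowing for dilution, the fraction of eluate assayed and the fraction of harvest extracted.

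Standardise agar volume, inoculum age and spacing too. Next comes extraction recovery, which you can correct for by adding a fixed amount of foreign DNA to the lysis buffer. Reporting the ratio of the two fungi largely cancels it too, but prefer totals for colonisation, since the ratio also rises when the host declines.

To locate the noise, extract three portions of one homogenate. If they agree within about 0.3 cycles, add replicate plates, aiming for five or six. If they don't, improve mixing and lysis and load less tissue.

If you're measuring RNA, bead beating still works, but snap-freeze immediately, use a guanidinium buffer, skip Chelex and normalise to two stable reference genes.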